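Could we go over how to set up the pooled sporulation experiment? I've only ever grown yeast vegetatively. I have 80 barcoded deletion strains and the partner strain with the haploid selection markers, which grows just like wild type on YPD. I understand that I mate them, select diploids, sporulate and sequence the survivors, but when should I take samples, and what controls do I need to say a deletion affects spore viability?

Take four samples: the starting pool, the selected diploids just before sporulation, the sporulated culture, and the haploids after selection. Your main comparison is haploids against presporulation diploids, which removes mating differences.

Check the design first. Crossing to a wild-type partner gives heterozygous diploids, so recessive sporulation defects will be masked and spores may inherit enough protein to germinate. That tests what spores need their own gene copy for. Testing spore formation generally requires homozygous diploids.

Run three independent cultures. Grow in YP acetate, wash, and sporulate at an OD600 near 1 in 1% potassium acetate with required supplements, well aerated at 25°C. S288C strains need five to seven days, so pilot this and count tetrads. Digest with Zymolyase, disperse the spores, and plate for at least 1,000 colonies per strain, selecting for both the haploid markers and the deletion.

Include several neutral barcoded deletions for normalisation, a known germination mutant if available, and unsporulated diploids on the selection plates to measure escape. Also regrow the recovered haploids on the same medium and sequence again, since slow growth mimics poor viability. Flag auxotrophs and genes linked to the selection markers, which can drop out regardless.

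Confirm hits by dissecting about 20 tetrads each on YPD alongside wild type. Two live spores per tetrad, both lacking the deletion, is the clearest evidence.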